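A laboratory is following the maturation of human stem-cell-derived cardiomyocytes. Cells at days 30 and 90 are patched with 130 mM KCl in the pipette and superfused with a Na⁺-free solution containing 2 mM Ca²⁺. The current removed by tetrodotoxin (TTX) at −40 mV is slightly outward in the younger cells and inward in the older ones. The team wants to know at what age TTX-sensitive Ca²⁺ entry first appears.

**1. What would be wrong with reporting that Ca²⁺ entry begins after day 30?**

It would treat a net current as a pure Ca²⁺ current. Pipette K⁺ can leave through Na⁺ channels, so the current removed by TTX combines K⁺ efflux with Ca²⁺ influx. The younger cells may already admit Ca²⁺ beneath a larger outward flow. Changing to Cs⁺ would not solve this, because it also permeates.

**2. How should the ages be compared?**

The decisive change is to fill the pipette with impermeant N-methyl-D-glucamine (NMDG⁺). Combine 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA, then add HCl to pH 7.3, expecting to need almost one mole per mole of NMDG. Use Tris base if you overshoot, and avoid any salt or titrant containing Na⁺, K⁺ or Cs⁺.

For the bath, mix 150 mM NMDG, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose, with HCl to pH 7.4. Measure both osmolalities and make the pipette's slightly lower. Keep these solutions the same at every age.

Clamp at −100 mV and apply pulses from −90 to −25 mV, spaced 5 mV apart, to keep L-type current small. Run the series again in 10 µM TTX or more. Plot [I(control) − I(TTX)]/capacitance against voltage and compare the entire curves.

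**3. What would make the answer trustworthy?**

View every cell before pooling. Outward difference current or a negative reversal potential points to lingering permeant ions or drift, so dialyse longer and confirm a steady recording. The inward signal should withstand 100 µM Ni²⁺ and 1 µM verapamil, yet vanish with a −50 mV holding potential.

Unmasking has only limited support, from mouse myocytes, and remains a possibility to test in these human cells. Finding a validated inward current at day 30 with NMDG⁺ would show that the pathway is already present.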